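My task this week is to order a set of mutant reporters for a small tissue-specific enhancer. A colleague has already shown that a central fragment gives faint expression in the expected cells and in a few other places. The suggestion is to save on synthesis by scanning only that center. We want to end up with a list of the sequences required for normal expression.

Leaving out the edges would assume that whatever can be cut off can also be rewritten. Yet a center that functions alone may go completely dark between substituted edges, and this one's altered pattern makes me especially wary of treating it as the whole enhancer.

I'll add full-length variants with the left edge, the right edge and both replaced, plus the three corresponding deletions. I'll compare each with the unaltered enhancer, recording expected and stray expression separately. I can't predict whether the two kinds of change will agree, so both go on the order.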